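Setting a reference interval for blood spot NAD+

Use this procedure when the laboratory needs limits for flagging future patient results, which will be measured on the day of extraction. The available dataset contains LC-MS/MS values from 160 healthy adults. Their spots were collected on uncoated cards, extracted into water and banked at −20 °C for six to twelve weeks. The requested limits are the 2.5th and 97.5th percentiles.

Storage can move measured NAD+ in either direction. Uncoated cards can lose around two-fifths within days at room temperature, whereas their frozen aqueous extracts can double or nearly triple. Percentiles from this bank could therefore sit too high and flag healthy people whose extracts are run fresh.

1. Set the banked values aside. The gain differs among tubes, so neither rescaling nor recalibration restores them, and a high value does not prove that its donor had enough NAD+.
2. Recollect on guanidinium-coated cards, which prevent the gain. Keep them cold and extract soon, since they still lose NAD+ slowly.
3. Elute in water with labelled internal standard, then analyse at once or add acetonitrile to 67% before banking. This should inactivate the enzymes thought to be responsible.
4. Calculate 100 × stored/initial concentration for cards and extracts separately, requiring 85–115%. Use several donors and your real holding times, because the time course is poorly known.
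5. Compute the percentiles once the workflow agrees with paired, immediately extracted blood. Handle patient samples identically so that the limits apply to them.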